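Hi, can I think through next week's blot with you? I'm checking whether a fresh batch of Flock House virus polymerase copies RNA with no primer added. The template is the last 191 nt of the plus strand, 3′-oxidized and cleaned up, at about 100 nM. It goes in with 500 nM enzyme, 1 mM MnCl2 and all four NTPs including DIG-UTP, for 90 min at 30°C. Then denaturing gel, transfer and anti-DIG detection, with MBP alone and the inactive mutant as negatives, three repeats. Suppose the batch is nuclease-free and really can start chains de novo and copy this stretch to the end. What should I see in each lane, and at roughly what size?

Let's follow the label. The template has no DIG, so it is invisible unless something is added to it. Oxidation opens the terminal ribose and removes the 3′ hydroxyl, blocking both tailing and fold-back extension. A new chain doesn't need that hydroxyl, because it starts from an incoming NTP and picks up DIG-UMP as it grows.

Could the altered end hinder initiation? The bases remain available for pairing, although the opened sugar might lower efficiency or shift the start by a nucleotide or two. We are supposing that this batch can initiate and finish, and such a shift wouldn't be resolved. As a rough guide, copying just 1% of the template in 20 µl gives 20 fmol, which is ample for DIG detection. Inhibition would have to be severe to erase the band.

What if oxidation is incomplete? Surviving hydroxyls could be tailed, giving label near template size, or extended as hairpins approaching twice that size. Thorough oxidation should make both minor. A reaction with DIG-UTP as the only nucleotide would check the block, and should be essentially blank.

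So in the active-enzyme lane we should see one main band at about 191 nt, the newly made minus strand, in all three repeats. It may run slightly above an unlabelled marker because of the bulky DIG groups, perhaps with faint shorter products beneath it. The MBP and inactive-mutant lanes should be blank. With samples fully denatured before loading, we expect no substantial band near 380 nt, and that pattern would support primer-independent copying.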